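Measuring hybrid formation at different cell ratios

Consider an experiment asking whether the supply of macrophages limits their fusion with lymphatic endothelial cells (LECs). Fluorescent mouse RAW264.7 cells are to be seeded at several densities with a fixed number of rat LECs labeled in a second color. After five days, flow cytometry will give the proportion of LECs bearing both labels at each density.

Choose the medium before varying anything else. Ordinary 10% FBS leaves so few double-positive cells that densities may be hard to tell apart. In the rat line for which the effect is known, expect under 2% of LECs in serum and about 30% after five days in serum-free BSA medium.

Center the series on one macrophage per 2.5 LECs, in 1 mL per well of a 12-well plate. Allow one night of attachment in DMEM with 5% FBS. Remove the serum with three DPBS rinses, then incubate for five days in low-glucose DMEM with 1% low-endotoxin, fatty-acid-free BSA. Endothelial growth medium, reduced serum and frequent feeding cannot be assumed to preserve the signal.

A percentage alone does not establish fusion, since starving LECs could die and be engulfed. At one ratio, run both media with matching LEC-only wells. Using Hoechst and a viability dye, count surviving LECs and double-positive cells, then compare 50–100 double-positive cells with starved LECs under the microscope. When BSA wells contain more of them, mostly with mixed cytoplasm and multiple intact nuclei, run the whole series in BSA.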